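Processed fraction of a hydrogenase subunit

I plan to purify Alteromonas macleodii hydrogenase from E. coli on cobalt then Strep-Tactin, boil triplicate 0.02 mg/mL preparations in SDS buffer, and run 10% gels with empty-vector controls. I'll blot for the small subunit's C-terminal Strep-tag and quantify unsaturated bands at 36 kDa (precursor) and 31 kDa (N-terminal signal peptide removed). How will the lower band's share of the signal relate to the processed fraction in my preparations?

My blot responds to the C-terminal Strep-tag, and both forms carry exactly one copy. Cleavage occurs at the opposite end, and boiling in SDS unfolds both, so I see little reason for unequal antibody binding. Proteins of 31 and 36 kDa should also transfer similarly, and the bands are unsaturated.

Could something else supply the lower band? A host protein would have to survive both affinity columns, bind the detection reagent and run at 31 kDa. The usual biotinylated E. coli protein runs near 22 kDa, and the empty-vector lanes would reveal other background. Stray proteolysis near the signal peptide's end could mimic processing, but I have no particular reason to expect it, and a ladder or smear would be the usual warning. With no processing, I would expect just the 36 kDa band.

The lower band's share, calculated as the background-subtracted 31 kDa signal divided by the sum of both bands, should therefore approximate the molar fraction of processed small subunit in my preparations. It needs no molecular-weight correction, because signal follows tag number. It describes the purified material, which may differ from the total pool in the cells.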